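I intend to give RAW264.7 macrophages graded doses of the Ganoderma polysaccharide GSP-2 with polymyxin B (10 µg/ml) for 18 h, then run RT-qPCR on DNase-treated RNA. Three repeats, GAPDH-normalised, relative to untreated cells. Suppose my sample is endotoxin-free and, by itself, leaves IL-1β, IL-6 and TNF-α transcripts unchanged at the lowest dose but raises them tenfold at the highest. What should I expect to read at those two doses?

I am starting from a sample with no endotoxin, so polymyxin B has nothing to neutralise, and the readings should follow GSP-2's own activity unless the additive or the normalisation distorts them.

My first thought is that polymyxin might stimulate the macrophages itself. Because the reference is untreated cells, any such effect would be credited to GSP-2, and it would be most visible at the lowest dose. Polymyxin can provoke cytokine responses in some monocyte preparations, particularly at higher concentrations. To change my reading, though, it would need to raise these transcripts roughly twofold or more at 18 hours. At 10 µg/ml, a routine and generally well-tolerated concentration for RAW264.7 cells, I expect little effect. It is also constant across doses, so it would not by itself generate a dose response. A polymyxin-only well would confirm this cheaply.

Could it instead bind GSP-2 and blunt the response? Polymyxin's strong binding to endotoxin depends on both the phosphates and the fatty chains of lipid A. A fungal polysaccharide lacks that structure, so I have no good reason to expect substantial neutralisation.

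I also wonder about GAPDH, since activated macrophages increase glycolysis. A modest rise would trim the apparent induction, but erasing it would take a tenfold increase, which is implausible with this degree of stimulation. Similar GAPDH Ct values at equal RNA input would reassure me.

I would therefore expect IL-1β, IL-6 and TNF-α each to read about onefold relative to untreated cells at the lowest dose, and about tenfold at the highest. With efficient amplification, that means a ΔΔCt near zero and near −3.3, respectively.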